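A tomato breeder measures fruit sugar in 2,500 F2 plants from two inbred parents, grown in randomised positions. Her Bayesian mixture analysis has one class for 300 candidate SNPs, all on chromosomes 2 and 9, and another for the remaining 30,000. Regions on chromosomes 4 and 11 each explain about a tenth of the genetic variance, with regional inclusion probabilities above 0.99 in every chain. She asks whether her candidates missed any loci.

Write the phenotype as y = bx + e, where x is a standardised causal genotype. Another standardised marker, correlated with x by r, has expected marginal slope rb and can mimic variance r²b². Hence candidate effects can leak into a large background class when it contains linked substitutes, especially if those effects are weak.

Here the two regions lie on chromosomes carrying no candidates. Chromosomes assort independently in an F2, so r is approximately zero and r²b² is negligible. Candidate effects cannot generate these strong signals. She should report two missed loci and proceed to fine mapping.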